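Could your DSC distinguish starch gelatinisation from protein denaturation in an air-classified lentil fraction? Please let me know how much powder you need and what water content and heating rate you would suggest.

Yes, usually. In excess water, lentil starch gelatinises at around 65 to 75 °C and the globulins denature at around 80 to 95 °C, although the peaks can partly overlap.

1. Please send about 1 g, with moisture, protein and starch contents if known, and mention any previous heating.
2. I suggest three parts water to one part dry solids, using about 3 mg powder per hermetic pan, equilibrated overnight in the fridge. Less water can push starch melting into the protein region.
3. Scan in triplicate from 20 to 120 °C at 5 °C/min, then rescan to identify any reversible amylose-lipid transition.

If the peaks overlap, 0.5 M sodium chloride usually shifts the protein further upwards than the starch. Sending both fine and coarse fractions would also help assign them.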